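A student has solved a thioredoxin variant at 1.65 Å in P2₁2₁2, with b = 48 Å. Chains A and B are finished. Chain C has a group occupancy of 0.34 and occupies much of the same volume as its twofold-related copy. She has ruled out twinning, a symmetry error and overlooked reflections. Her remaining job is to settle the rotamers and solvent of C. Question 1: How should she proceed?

She should rebuild C at full occupancy in a temporary threefold supercell, because no contour level untangles superimposed molecules. If packing and symmetry allow the two orientations and a vacancy to alternate along b, she reindexes as (h, 3k, l). She adds copies of A and B shifted by 48 and 96 Å, and places C once, away from its mates.

Question 2: What actually separates the densities?

Calculated terms do. She keeps her free-R assignments and flags all unmeasured reflections as well, prompting REFMAC5 to fill them in the 2mFo−DFc map. The model then supplies two-thirds of the terms, so an attractive fit proves little, and rotamers and geometry need constant validation.

Question 3: How does she reach a model for deposition?

After each rebuild, she recopies one corrected A and B to the translated positions and refines with NCS restraints. When finished, she restores the measured cell, discards duplicates, assigns 0.33 to C and its solvent, and refines once against the original data. As the method has little track record, she then examines R-free and difference density.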